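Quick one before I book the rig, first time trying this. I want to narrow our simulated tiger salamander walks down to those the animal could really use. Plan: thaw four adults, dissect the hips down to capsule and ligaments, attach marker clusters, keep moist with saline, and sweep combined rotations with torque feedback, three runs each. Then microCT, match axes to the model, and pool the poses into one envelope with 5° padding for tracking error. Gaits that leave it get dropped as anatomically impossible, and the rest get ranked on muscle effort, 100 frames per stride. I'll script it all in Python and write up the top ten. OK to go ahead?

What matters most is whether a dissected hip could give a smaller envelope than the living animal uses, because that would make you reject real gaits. Removing muscle and skin frees the joint, but what sets the edge you actually record? It is the torque at which you stop, and on a tiny, cartilaginous hip you will stop cautiously to avoid tearing it. A living hip, loaded by muscle and body weight, may go further. Four animals also sample individual variation poorly, since a fifth has a one-in-five chance of exceeding them all in any given direction. Your 5° padding covers tracking error and neither of these gaps. An ordinary walk could therefore leave the envelope and be dropped before its effort is scored.

Book the rig, but treat the limits as uncertain. Rank gaits with both the measured envelope and one widened by the spread among specimens, reporting each gait's excess. Check the disputed ones against hip poses from living salamanders before calling any impossible.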